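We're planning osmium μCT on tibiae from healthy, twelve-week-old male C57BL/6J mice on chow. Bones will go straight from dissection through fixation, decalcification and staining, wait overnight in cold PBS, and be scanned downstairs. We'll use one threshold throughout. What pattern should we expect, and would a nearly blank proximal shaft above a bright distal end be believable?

An empty-looking compartment may have held little, or it may have lost what it held. Tibiae can give your pattern when the proximal wall ruptures and marrow escapes, leaving distal fat in place. That is associated with years of storage plus air travel, though neither is a proven cause.

Yours will be processed promptly and scanned on site, the routine conditions under which the standard analysis works. Young males of this strain naturally have little proximal fat and a dense distal deposit, so expect that pattern and believe it. Divide the cavity at the tibia-fibula junction, apply your threshold, and report each region as 100 × fat volume / marrow volume.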